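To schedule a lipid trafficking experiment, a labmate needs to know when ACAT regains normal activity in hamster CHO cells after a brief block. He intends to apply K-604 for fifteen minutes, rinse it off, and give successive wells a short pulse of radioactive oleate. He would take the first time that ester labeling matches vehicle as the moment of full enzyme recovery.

The readout should change to a mixed micelle assay of lysates. CHO cells overshoot vehicle esterification after K-604 is removed, so his curve could cross the control line while the enzyme is still partly inhibited. A brief exposure is no safeguard, since even five minutes of K-604 can produce an overshoot.

He should rinse both groups identically and sample beforehand and at 30, 60 and 120 minutes. Each well of a six-well plate is lysed in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS plus protease inhibitors. A 10 µL portion joins 100 µL of 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol, which supplies sterol in excess. Ten minutes with radiolabeled oleoyl-CoA at 37°C, followed by extraction and TLC, gives ester counts to normalize to protein and time-matched vehicle.

Recovery takes about an hour in N9 microglia, but CHO timing may differ. He should verify that unwashed, treated CHO cells yield inhibited lysate, then build his schedule on his own micelle curve.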